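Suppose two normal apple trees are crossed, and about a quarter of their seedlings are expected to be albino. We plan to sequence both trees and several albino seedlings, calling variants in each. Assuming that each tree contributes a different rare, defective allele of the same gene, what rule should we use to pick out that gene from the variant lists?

Every albino seedling carries both alleles, and each tree carries one. A list, however, contains only what was detected. Requiring a call from each tree therefore adds two chances to fail, and either failure discards the gene despite correct seedling calls.

Selection using only seedlings removes both chances, whether a neighboring base run, sparse reads or something else lies behind a miss. Hence, choose genes with at least two rare heterozygous variants shared by the albinos, then assign origin. Keep variants called in neither tree, and inspect both trees' reads before judging them.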